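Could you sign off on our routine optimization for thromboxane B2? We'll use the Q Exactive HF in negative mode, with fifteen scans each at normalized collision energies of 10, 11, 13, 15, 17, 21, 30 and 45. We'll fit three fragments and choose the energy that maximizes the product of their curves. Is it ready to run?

Your grid invests most heavily where the adjustment is about to run out. Output can level off in such a region while the displayed number keeps falling, so measurements there may add weight to a fit without adding information.

Five of your points could be duplicates, leaving just 21, 30 and 45 to describe each fragment's rise and fall. You could miss the best energy and lose assay sensitivity.

I would change the grid first. Mediator fragmentation on the HF often stays constant below about NCE 18, possibly through a limit on how little energy is applied. Run replicates at 10, 18 and 20. If change begins only after 18, continue with 22, 24, 27, 32 and 40. If it begins sooner, add lower points, and if it hasn't begun by 20, probe higher. Restrict both the fits and the search for their maximum product to the region above the plateau.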